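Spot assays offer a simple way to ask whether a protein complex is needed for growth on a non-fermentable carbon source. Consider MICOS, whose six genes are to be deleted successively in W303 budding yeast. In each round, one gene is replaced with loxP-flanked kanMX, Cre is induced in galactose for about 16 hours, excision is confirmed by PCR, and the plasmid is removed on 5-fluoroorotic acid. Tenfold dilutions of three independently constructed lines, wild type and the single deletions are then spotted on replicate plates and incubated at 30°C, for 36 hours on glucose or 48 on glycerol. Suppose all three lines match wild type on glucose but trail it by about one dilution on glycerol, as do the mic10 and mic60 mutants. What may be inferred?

Let's walk through what these cells have experienced besides losing six genes. Each transformation can introduce mutations, and 5-fluoroorotic acid adds another stress and a single-colony bottleneck. Galactose induces Cre, but Cre can also recombine loxP scars from earlier rounds, causing rearrangements that a local excision PCR could miss. Could that explain the glycerol defect? We would need three independently built lines to acquire damage of similar severity, each sparing growth on glucose and each matching the mic10 and mic60 mutants. Those single deletions have had far less handling and no array of scars to recombine. One odd line would be believable, but that much agreement is hard to get by accident.

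Next we consider mitochondrial DNA, since repeated bottlenecks could fix a petite. A line without functional mitochondrial DNA would fail on glycerol altogether and usually form smaller colonies on glucose. Ours grow on glycerol and trail by only one dilution. A raised frequency of petites within the cultures could contribute, but if it recurs across independent lines and the core single mutants, it is most likely a consequence of losing MICOS.

Finally we look at the plates. Matching glucose spots argue against unequal loading or general sickness. The different incubation times allow for slower growth on glycerol, and each mutant is compared with wild type on the same medium. At 48 hours, slower growth can look like fewer cells, so one dilution need not mean tenfold lower viability or respiration.

We can infer that MICOS is needed for normal growth on glycerol but is not essential for respiratory growth, and is dispensable on glucose under these conditions. Removing all six subunits is no worse, at this assay's resolution, than removing Mic10 or Mic60, which fits either loss already disabling the complex's contribution to respiratory growth.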